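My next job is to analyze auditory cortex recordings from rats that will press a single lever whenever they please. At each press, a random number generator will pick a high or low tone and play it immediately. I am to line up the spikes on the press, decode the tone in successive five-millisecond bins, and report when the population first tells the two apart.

Neural activity carries some memory of its recent state, so trials sorted by an outcome that depends on that state can look different well before the outcome. That would worry me if I were decoding the rat's own choice and calling the onset a decision time.

Here, though, the label comes from a random draw made at the press. The rat controls the timing, but its brain state has no bearing on which tone plays. Whatever leads up to a press is distributed alike in both classes, so lining up on it cannot pull them apart beforehand. I am measuring a response after an event, and alignment is the right tool for that.

I will confirm the speaker delay, avoid smoothing that leaks later spikes into earlier bins, and cross-validate the decoder at each bin. Shuffling tone labels gives a suitable null, with correction for testing many bins. Then I will report the first reliable bin as the latency of detectable tone information, just as requested.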